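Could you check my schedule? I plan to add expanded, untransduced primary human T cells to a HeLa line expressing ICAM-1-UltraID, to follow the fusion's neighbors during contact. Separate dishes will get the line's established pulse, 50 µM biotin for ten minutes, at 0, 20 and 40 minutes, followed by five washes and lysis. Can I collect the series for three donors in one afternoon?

Most people would ask about free biotin blocking the streptavidin beads, but your five washes cover that.

I also looked at whether a familiar test strength was being carried into less responsive material, where a real signal could vanish. That is how a stain validated on tumor cells rich in cytokeratin comes to miss those with little of it. With UltraID inside expanded primary T cells, the ten-minute pulse can give nothing, and a time course would need about two hours per window at 500 µM.

But your T cells carry no ligase. They only supply the stimulus, while all the labeling occurs in the line for which the pulse was established. Book the afternoon, stagger the donors so that washes don't collide, and keep your ten-minute windows at 50 µM.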